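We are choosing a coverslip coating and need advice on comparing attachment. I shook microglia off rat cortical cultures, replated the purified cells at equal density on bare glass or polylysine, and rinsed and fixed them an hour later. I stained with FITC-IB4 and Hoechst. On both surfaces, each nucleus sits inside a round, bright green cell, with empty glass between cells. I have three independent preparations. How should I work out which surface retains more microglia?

Go ahead and count the IB4-positive cells. That stain can give low totals when ramified microglia grow among astrocytes, because their weak signal merges with the layer around them. Such cultures need Iba1 or CD11b for the total. Your purified cells have no astrocyte layer, and every nucleus already belongs to a brightly labeled cell, so there is no hidden population for an antibody to recover.

Code the coverslips and image at least ten randomly chosen positions on each, keeping the exposure constant. Count several images manually, tune the particle counter's threshold and size range to agree, and apply the same settings to both surfaces. Use the nuclei to resolve cells that touch.

Divide each count by the area photographed to get attached cells per square millimeter. For percentage retention, divide that density by the number seeded per square millimeter and multiply by 100. Compare the surfaces within each preparation, treating the three preparations as your replicates, and choose the surface that consistently holds more cells.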